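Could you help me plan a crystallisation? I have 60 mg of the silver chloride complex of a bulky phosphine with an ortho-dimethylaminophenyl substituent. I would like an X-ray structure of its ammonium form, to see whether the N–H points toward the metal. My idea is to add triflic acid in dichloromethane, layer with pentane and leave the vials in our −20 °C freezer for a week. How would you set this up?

The detail that matters is that your phosphine is on silver. In at least one complex of this description, triflic acid protonates phosphorus and expels the metal even in the cold, so you could end up crystallising a silver-free phosphonium salt. Cold HCl protonates that complex at nitrogen and leaves Ag–P intact.

Try 10 mg first. Cool it in CD₂Cl₂ to −70 °C, add 1 equiv of 4 M HCl in dioxane, and record ¹H and proton-decoupled ³¹P spectra between −70 and −50 °C. You want an N–H signal with a new, silver-split phosphorus signal. A ³¹P singlet with a proton doublet near 500 Hz means the metal is gone and the recipe should be abandoned.

Your freezer is also too warm, since the known product is said to decompose slowly above −50 °C. Crystal growth is only something to try, and incomplete conversion could give you crystals of starting material. Leave the chloride count open when solving the structure, as a second chloride probably binds silver.

If the NMR test passes, layer with prechilled pentane, store on dry ice and mount the crystals cold.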